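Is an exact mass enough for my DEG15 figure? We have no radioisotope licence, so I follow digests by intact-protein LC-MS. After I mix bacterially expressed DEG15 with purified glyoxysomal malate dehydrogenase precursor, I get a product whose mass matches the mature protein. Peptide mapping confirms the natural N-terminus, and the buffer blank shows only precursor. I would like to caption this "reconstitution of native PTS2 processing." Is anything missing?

Best answer: You need two more substrates. Your instrument locates the cut precisely, but this junction is so easy to cleave that even an unrelated cysteine endopeptidase cuts it correctly. DEG15 behaving as a general protease can also give the mature product, so greater mass accuracy cannot settle the matter.

Repeat the digest with thiolase and glyoxysomal citrate synthase precursors, using enzyme purified that day. Take three-hour and overnight samples at 30°C, with 2 mM calcium plus calmodulin in one set and 2.5 mM EDTA/EGTA in another. Keep your caption only if both proteins yield a defined species of mature mass that is absent with buffer or inactive enzyme. Suppression by chelators would strengthen the claim.

You may well find that only malate dehydrogenase is processed. Solubility does not guarantee specific activity in bacterial DEG15, and the cofactors may not help. In that case, report proteolytic activity only. Experience with recombinant preparations is thin and the conditions are not validated, so try to obtain plant-derived dimer to verify that your two new substrates can be cleaved.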